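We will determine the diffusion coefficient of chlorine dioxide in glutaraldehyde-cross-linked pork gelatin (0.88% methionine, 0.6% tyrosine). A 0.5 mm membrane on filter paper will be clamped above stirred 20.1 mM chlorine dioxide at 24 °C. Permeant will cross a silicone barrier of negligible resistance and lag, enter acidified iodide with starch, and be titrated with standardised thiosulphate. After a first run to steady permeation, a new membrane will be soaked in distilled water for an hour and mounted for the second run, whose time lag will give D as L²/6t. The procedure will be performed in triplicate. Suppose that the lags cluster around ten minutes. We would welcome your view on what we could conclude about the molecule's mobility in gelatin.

Let's start with what L²/6t assumes: chlorine dioxide crosses the membrane without being consumed. Gelatin's tyrosine, and potentially its methionine, react with it. A first run can exhaust those groups, but only in that piece of gelatin. We then mount a new membrane, and soaking in water leaves its reactive residues intact. Our second run is therefore another first exposure.

Is the sink big enough to matter? The stated contents give about 90 mmol of these residues per kilogram. If that refers to dry gelatin and our gel is 10–30% solids, we have roughly 10–30 mM, comparable to the 20.1 mM supply. The advancing front must oxidise its way through, which could lengthen the lag severalfold. Triplicates would all share that delay.

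With L = 0.05 cm and t = 600 s, we get about 7 × 10⁻⁷ cm²/s, but this is an apparent coefficient combining reaction and diffusion. We can conclude only that true mobility is higher, probably by a few times. To measure it, we should wash and rerun the same exposed membrane, confirm that a third run gives the same shortened lag, and use its swollen thickness. That gives D in oxidised, cross-linked gelatin.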